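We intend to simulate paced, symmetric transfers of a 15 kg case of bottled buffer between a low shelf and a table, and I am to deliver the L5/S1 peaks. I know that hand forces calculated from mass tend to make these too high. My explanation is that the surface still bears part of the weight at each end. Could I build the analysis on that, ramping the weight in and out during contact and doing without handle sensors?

My explanation is the likely one, but it isn't established. Missing hand moments or grip forces may contribute, and a ramp would supply neither. I would also be guessing its shape, because the case can begin moving before the hands carry all of it. That is too weak a basis for peaks that may otherwise be 20–25% high at the table and mistimed too.

Measurement works whichever explanation holds. I'll fit six-axis cells to the handles and record them with markers and ground reactions. Their forces, moments and application points will go into the model in laboratory coordinates, with the case's mass removed, and I'll extract early and late peaks separately.

Not every lab gets the same result, so I'll check ours by running a few trials from mass alone. Any spinal peak where the vertical pelvis residual tops 5% of peak net external force counts as unverified and gets compared with the handle version. I can explore the ramp against those data too, but the peaks I deliver will come from measured forces.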